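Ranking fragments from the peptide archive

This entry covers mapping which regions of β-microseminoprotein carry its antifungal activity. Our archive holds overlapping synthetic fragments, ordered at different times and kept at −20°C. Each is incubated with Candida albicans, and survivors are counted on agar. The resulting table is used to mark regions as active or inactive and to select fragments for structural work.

1. Assay every fragment premixed with equimolar EDTA, for example 25 µM each, before marking it inactive. Storage can silence these peptides, probably through trace calcium binding, and leaving calcium out of the buffer does not release it. Without chelation, the map may reflect freezer history.
2. Include EDTA by itself, because it can inhibit yeast. Add buffer-only and fragment-only tubes to show activity as stored, and a known active peptide with EDTA to verify the run.
3. Use replicate tubes of about 10,000 cells in low-salt buffer at pH 4, held four hours at 37°C. Match volumes and pH so that counts are comparable.
4. Rank by 100 × (1 − colonies from fragment with EDTA / colonies from EDTA only). Record killing by fragment alone against buffer separately, to flag stocks needing a chelator.
5. Repeat negatives with a twofold molar excess of EDTA and a matching control, in case chelation was insufficient.
6. Confirm important rankings with fresh peptide. How fully stored material recovers is unknown, and EDTA cannot reverse degradation.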